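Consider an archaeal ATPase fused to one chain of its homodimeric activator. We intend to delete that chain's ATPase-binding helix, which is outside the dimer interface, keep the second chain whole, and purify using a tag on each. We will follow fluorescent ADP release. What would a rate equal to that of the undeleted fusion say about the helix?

Fluorescence sums over everything releasing ADP, so the initial rate is v = Σcᵢkᵢ, with cᵢ each ADP-bound species' concentration and kᵢ its apparent rate constant. Dividing by total concentration gives the designed complex's constant when that species stands alone.

Tags ensure this only at capture. Similarly truncated MglA–MglB partly separates, shedding full-length dimers, while its GDP release barely changes. Our fusion conceivably does too.

Therefore, incubate each construct exactly as assayed, gel-filter, and measure every peak's mass or subunit ratio. Call this helix dispensable only if the normally active mutant stays intact.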